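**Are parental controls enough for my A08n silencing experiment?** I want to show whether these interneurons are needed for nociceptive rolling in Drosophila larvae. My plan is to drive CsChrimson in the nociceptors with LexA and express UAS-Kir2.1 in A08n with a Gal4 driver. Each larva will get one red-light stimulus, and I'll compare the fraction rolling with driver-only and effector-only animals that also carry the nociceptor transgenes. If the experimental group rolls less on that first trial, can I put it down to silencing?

**Best answer:** Yes, that is the standard design and the right reading.

A weak first response is a problem when the silencer is supposed to be inactive until you switch it on. This happens with the inhibitory opsin Aion: its trafficking-enhanced form, expressed from 20×UAS in A08n, impairs larval nociceptive behaviour before the activating light, though only one behavioural measure shows it. In that design, the trial intended to represent normal behaviour is already affected.

Your silencer is Kir2.1, a potassium channel that suppresses excitability for as long as it is expressed. There is no Aion in these animals and no "off" period for your analysis to rely on. Reduced rolling on the first trial is exactly the effect you are testing for, and your normal reference comes from the control genotypes.

Run it in the ordinary way:

1. Set up the three crosses in parallel, giving larvae with both the A08n driver and UAS-Kir2.1, with the driver alone, and with the effector alone. All three carry the same nociceptor CsChrimson transgenes, as you planned.
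2. Raise them together in the dark at 25 °C with all-trans-retinal in the food, as CsChrimson requires.
3. Collect third-instar larvae of matched age and let them settle on the agar arena.
4. Give each the same red-light stimulus while filming, alternating genotypes through the session.
5. Score the videos blind, counting a complete turn about the long body axis as a roll.
6. Compare the proportion rolling in the experimental group with each control, using Fisher's exact test, for example, and report the differences with confidence intervals.

Go ahead with the three genotypes you listed, and report a reduction relative to both controls as evidence that A08n activity is needed for the full rolling response.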